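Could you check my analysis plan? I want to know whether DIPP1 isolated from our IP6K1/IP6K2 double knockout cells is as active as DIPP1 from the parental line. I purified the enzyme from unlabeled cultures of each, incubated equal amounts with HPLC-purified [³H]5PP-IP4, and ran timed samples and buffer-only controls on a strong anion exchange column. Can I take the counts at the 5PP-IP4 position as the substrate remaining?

Yes, you can. That reading becomes unsafe when cells are labeled with [³H]inositol, because the peak, although it can be mostly IP6K-dependent, appears to include an unidentified cellular species. Your cultures were unlabeled, and all the tritium entered as purified 5PP-IP4, so that species contributes no counts.

Integrate substrate and product normally, subtract background, and divide substrate counts by total recovered counts. Correct for any loss in buffer alone, fit the early linear decline, and compare rates per amount of enzyme across independent preparations.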